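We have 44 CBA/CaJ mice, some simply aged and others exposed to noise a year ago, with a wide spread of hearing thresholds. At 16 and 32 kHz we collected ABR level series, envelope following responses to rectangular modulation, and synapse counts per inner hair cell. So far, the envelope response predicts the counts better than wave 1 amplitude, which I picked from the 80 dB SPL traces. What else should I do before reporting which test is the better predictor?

Pick wave 1 again at 60 dB SPL, because the envelope response's lead may vanish. With diffuse loss like yours, the 80 dB SPL amplitude understates what the ABR can do. Expect the lower level to trim prediction error by roughly half a synapse per cell, despite the varied thresholds.

Make sure your least sensitive ears show a peak. Then regress counts on each measure separately and compare root-mean-square errors by repeated ten-fold cross-validation, keeping each mouse's data together. The best level is not firmly established, so choose among 60, 70 and 80 inside the training folds.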